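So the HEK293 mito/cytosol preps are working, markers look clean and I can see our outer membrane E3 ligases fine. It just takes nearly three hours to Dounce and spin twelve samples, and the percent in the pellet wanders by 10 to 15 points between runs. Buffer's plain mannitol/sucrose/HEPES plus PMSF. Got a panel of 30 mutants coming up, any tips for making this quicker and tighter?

I'd switch to digitonin permeabilization for the panel. It removes Dounce variability and handles twelve samples in about 40 minutes.

- Titrate digitonin once, from 0.005 to 0.05%, at a fixed cell number. Choose the lowest dose that releases LDH or GAPDH while TOM20 and cytochrome c stay in the pellet, and keep that lot.
- Resuspend about a million washed cells in 100 µL of your buffer plus digitonin, leave for ten minutes on ice, and spin at 10,000 g for five minutes. Put both fractions straight into sample buffer.
- Add 1 mM EDTA, a protease inhibitor cocktail and 10 mM fresh NEM. PMSF alone leaves ubiquitination and many proteases active, so waiting time may contribute to the drift.
- Try 10 µM of the p97 inhibitor NMS-873 in the buffer only. Even the multi-pass ligase MARCH5 can detach during a prep while markers look clean, possibly because p97 keeps extracting it. Check yours by spinning wild-type homogenates immediately and after standing, with inhibitor or vehicle. Omit NEM and EDTA from this test, since both also inhibit p97.
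- Load equal cell equivalents side by side and calculate pellet over pellet plus supernatant, ideally with fluorescent detection.
- Run ten mutants per batch with wild type and an anchor deletion control, reshuffling across three replicates. Keep expression low and harvest times matched.

Compare wild type by both methods first. The digitonin pellet also contains ER, nuclei and aggregates, so confirm interesting mutants by your current prep or, especially if they look cytosolic, by imaging. If you need to keep Douncing, use the improved buffer, fix the stroke count and spin in groups of four.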